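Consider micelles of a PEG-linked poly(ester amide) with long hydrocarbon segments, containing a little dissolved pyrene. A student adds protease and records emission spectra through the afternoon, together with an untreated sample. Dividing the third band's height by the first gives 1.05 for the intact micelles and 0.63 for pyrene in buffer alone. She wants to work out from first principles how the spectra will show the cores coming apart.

A hasty interpretation gets the direction backwards when pyrene starts water-like, as in end-labelled poly(ester amide) particles, whose ratio rises on degradation. Here it starts far above water, so the standard argument holds.

Emission from cores and water adds. If f is the cores' share of first-band intensity, the ratio is R = 1.05f + 0.63(1 − f), giving f = (R − 0.63)/0.42. Losing cores reduces f and therefore R. She should read a decline relative to the untreated sample as core breakdown, remembering that f describes emitted light rather than polymer mass.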